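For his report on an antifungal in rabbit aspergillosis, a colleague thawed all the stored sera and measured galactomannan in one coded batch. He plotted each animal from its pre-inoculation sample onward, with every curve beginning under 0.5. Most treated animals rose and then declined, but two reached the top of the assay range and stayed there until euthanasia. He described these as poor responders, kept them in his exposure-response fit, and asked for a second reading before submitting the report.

His handling of the two animals is sound. A high plateau deserves a look because some rabbits are strongly positive before they ever receive the fungus and remain so whatever the treatment. Their index cannot report on the drug, and they should be identified and replaced before allocation. In his plots, however, every curve begins below 0.5, including these two. Their antigen appeared after inoculation, which gives no grounds for exclusion. Removing them would discard real poor responses and flatter the drug.

He should keep the full dataset in the usual model, E = E0 − Emax × X^H/(X50^H + X^H). E0 represents the untreated response, Emax the maximum fall, X the exposure, X50 the exposure producing half that fall, and H the slope. Both final index and area under the index curve should be fitted.

The ordinary finishing checks apply: confirm that controls rose, describe the two rabbits' lung findings and drug exposures, and note which readings reached the assay ceiling. The report can then go forward.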